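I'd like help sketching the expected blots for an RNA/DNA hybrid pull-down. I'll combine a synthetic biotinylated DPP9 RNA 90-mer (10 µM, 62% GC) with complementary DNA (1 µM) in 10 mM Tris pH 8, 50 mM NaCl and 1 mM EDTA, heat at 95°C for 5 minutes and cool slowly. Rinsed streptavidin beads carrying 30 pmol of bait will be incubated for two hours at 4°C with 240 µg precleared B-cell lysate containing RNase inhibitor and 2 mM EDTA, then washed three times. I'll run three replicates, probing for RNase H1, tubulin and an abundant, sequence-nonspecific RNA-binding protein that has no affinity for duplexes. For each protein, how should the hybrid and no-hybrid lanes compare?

Against no-hybrid beads carrying no bait, expect RNase H1 to be enriched in the hybrid lane, tubulin to be essentially absent from both, and the RNA-binding protein to be strongly enriched in the hybrid lane too, even though it cannot bind duplexes.

The cause is your annealing ratio. The biotin is on the RNA, which is in tenfold excess, so at most a tenth of it can pair with DNA. Streptavidin captures both forms, and rinsing removes neither. Your 30 pmol of bait will be at most 3 pmol of hybrid plus about 27 pmol of unhybridized RNA. That GC-rich RNA will partly fold, but its loops and tails will still offer plenty of single-stranded sites. RNase H1 should bind the true hybrid, with EDTA preventing cleavage.

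If your no-hybrid control carries RNA alone, the RNA-binding protein should instead look about equal in both lanes, while RNase H1 still favors the hybrid.

I would anneal with about a twofold excess of DNA, confirm on a native gel that the free RNA is gone, and include RNA-only beads. The RNA-binding protein should then fall toward background in the hybrid lane.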